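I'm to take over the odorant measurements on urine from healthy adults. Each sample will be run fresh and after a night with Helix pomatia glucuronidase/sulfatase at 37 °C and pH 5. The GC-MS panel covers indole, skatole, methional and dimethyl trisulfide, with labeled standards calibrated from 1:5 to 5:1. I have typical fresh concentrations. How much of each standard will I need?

I can't work this out from functional groups. Methional and dimethyl trisulfide offer no obvious place for conjugation, yet they typically come up ten- to fifteenfold after this treatment, by a route nobody has established. My fresh spike per milliliter would usually put them past 5:1. Even close relatives diverge, with skatole rising about threefold and indole about 600-fold.

So I need a pilot. I'll measure one urine fresh, treated and incubated without enzyme, plus enzyme in buffer. My first try for the treated portion will be its own mixture, with each spike equal to expected fresh concentration × urine volume × fold rise. Wherever the ratio misses the calibration, I'll adjust and rerun.

If only the treated portion rises, I have nothing to correct. If the enzyme-free portion rises, I'll correct for that or shorten the incubation. A high blank means subtracting it or changing enzyme.

I'll describe the sulfur compounds as released or formed by treatment, and make up the series mixture once the pilot ratios are in range.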